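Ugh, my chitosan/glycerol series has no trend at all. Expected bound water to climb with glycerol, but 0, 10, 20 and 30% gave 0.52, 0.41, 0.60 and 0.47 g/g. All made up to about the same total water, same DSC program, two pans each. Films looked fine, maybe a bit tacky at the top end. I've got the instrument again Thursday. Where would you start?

I'd start with the actual water content of each pan. Bound water is a difference between two larger numbers, so "about the same" isn't close enough: 58% versus 62% water can shift it by roughly 0.1 g/g. If you kept the pans, pierce them, dry to constant mass under vacuum at about 50 °C (hotter risks losing glycerol), and recalculate from their original weights.

Before Thursday, compare the duplicates too. If they differ by 0.1 g/g or so, your zigzag is just scatter. If they agree closely, suspect differences between films, such as water content or residual acid. Then reintegrate everything with one baseline rule, since glycerol stretches melting into a low temperature tail that's easily clipped. Use the same dry basis throughout, too.

For Thursday, I'd run just 0 and 30%, with four or five pans each. Weigh about 5 mg of dried film into each, add 7.5 µL of water, seal hermetically, reweigh and leave for at least 24 hours. Cool to −70 °C, hold for ten minutes and heat at 5 °C/min, then reweigh to catch leaks.

If the extremes separate, fill in the middle. Otherwise, plot melting enthalpy against water content, both per gram of solids, at four or five loadings and extrapolate to zero enthalpy. The tackiness is normal at 30% glycerol.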